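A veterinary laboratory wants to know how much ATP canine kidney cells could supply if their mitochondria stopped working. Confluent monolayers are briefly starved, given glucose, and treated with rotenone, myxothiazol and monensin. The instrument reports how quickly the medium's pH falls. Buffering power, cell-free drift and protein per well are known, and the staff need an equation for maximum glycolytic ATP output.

Let E be blank-corrected acidification, P the medium's buffering power and m the protein content. Measured proton production per unit protein is then E/(Pm). Write this as L + R + U, where L accompanies glycolytic lactate, R comes from respiration, and U is unexplained signal.

Full inhibition sets R to zero. At one ATP per proton, the apparent capacity with glucose is therefore G = L + U. Equating G with L assumes that U vanishes, but after these drugs even sugar-free cells can give something like a sixth of G.

A second equation requires identically treated wells containing only glutamine or only pyruvate. There L should be zero, so their result is B = U′, the unexplained signal without sugar.

If U = U′, then L = G − B, and B/G is the fraction of G wrongly credited to glycolysis. That equality is unproven, and kidney cells may have a different floor. Report G, B, B/G and each experiment's G − B. To test the equality, assay lactate in glucose and glutamine wells over the same interval. Acid should exceed lactate by about B in both.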